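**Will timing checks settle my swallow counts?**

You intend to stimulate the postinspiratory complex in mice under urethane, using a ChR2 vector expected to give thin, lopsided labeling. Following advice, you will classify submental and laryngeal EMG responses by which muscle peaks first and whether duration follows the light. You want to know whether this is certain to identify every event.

The usual rule accepts any burst in both muscles as a swallow, and in these mice it can inflate the count. Light can evoke a lookalike that peaks in the laryngeal muscles first and stretches with the pulse. Your checks separate it from swallows, but they do not establish what it is. It might be an incompletely engaged swallow pattern, or ordinary laryngeal activation with some submental activity.

**Procedure**

1. Inject 0.1 cc of water into the mouth for a reference. Some affected mice will not swallow it, so judge those on the timing of their light responses.
2. Compare with the reference by peak order. Size misleads, since light-evoked swallows run about a third shorter and may be weaker.
3. Give 25 bilateral pulses at each of 40, 80, 120, 160 and 200 ms, using 0.75 mW per laser at random respiratory phases.
4. Calculate lag as laryngeal peak time minus submental peak time, and plot burst duration against pulse length.
5. Accept events that have a positive lag, outlast short pulses and keep a steady duration. Flag those with a negative lag and increasing duration.
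6. Compare each animal's response types with its left and right transfected cell counts. Very sparse expression may give laryngeal activity alone.

**If you need the cause**

The light probably recruits too few neurons, or mainly those on one side. In a mouse that swallows to both water and light, interleave bilateral and one-sided pulses of 40 and 200 ms early in the respiratory cycle, dimming each stepwise until swallows fail. Reversal confined to one-sided light suggests asymmetry. Reversal under dim bilateral light as well suggests low total drive. If none appears, look to injection placement or animal state.

**What to report**

Calculate swallow probability from the accepted events, and list the flagged ones separately as ambiguous.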